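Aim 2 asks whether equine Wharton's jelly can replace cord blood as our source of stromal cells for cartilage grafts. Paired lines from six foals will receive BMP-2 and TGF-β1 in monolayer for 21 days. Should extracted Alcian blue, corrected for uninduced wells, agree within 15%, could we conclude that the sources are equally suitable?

Reviewer's comment: This infers equal parts from equal totals. Wherever a second material adds to a reading, it can mask a deficit in the first. Lean germ-free mice, for instance, can scan as normally fat, because gut contents seem to register as fat.

Here, dye within cells could conceal missing matrix. Wharton's jelly cultures can stain comparably to cord blood, but intracellularly, and then make little cartilage in 3D. Uninduced wells cannot correct for induced cellular staining, so you might endorse the poorer source.

Agreement alone would not establish suitability. Before extracting, locate the stain in coded wells using brightfield and phase contrast. Credit only extracellular blue that reproducibly exceeds controls, tabulate that by tissue, and confirm passing lines in 3D with safranin O and type II collagen.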